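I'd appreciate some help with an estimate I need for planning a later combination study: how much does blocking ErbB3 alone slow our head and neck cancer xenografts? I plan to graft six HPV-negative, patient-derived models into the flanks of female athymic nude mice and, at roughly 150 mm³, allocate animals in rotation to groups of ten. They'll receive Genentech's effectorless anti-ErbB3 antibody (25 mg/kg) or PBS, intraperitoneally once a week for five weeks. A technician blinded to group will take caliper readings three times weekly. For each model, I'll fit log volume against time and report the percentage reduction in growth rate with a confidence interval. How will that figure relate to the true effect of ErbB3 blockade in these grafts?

Let's imagine that the combination study later shows our estimate was wrong, and ask what the PBS arm and blinded calipers could have missed.

We might have credited blockade with immune killing. Nude mice retain NK cells and macrophages, so an ordinary IgG1 coating the tumour could slow it without doing anything to signalling, and PBS wouldn't reveal that. But our antibody is effectorless, which removes the Fc receptor engagement that this route needs. Any residue is unlikely to shift the estimate appreciably, and an irrelevant IgG should behave much like PBS.

We might instead have underestimated the effect because the receptor was only partly blocked. For that, exposure would have to drop below saturation for much of each week. A dose of 25 mg/kg is generous, antibodies typically persist for days, and effector-silencing mutations generally preserve FcRn recycling. With tumours starting at 150 mm³, a large shortfall is unlikely, although a trough serum sample would be an easy check.

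Finally, we might have summarised the curves badly. A single log-linear slope assumes roughly exponential growth. If large controls slow down, we understate the early effect, and if the response is delayed or wanes, we average over it. This usually changes the figure modestly, and we can see it in the residuals. We should fit all readings with animal-level slopes, including those from mice removed early, and use a common time window if there is obvious curvature.

So we can expect the figure to be a fair estimate of how much ErbB3 blockade slows each model over this dosing period, within its confidence interval, and it is suitable for planning the combination. We should keep the six estimates separate, because ErbB3 dependence may really differ between models. We should also carry it forward as a reduction in growth rate, which is a different quantity from the percentage reduction in final volume.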